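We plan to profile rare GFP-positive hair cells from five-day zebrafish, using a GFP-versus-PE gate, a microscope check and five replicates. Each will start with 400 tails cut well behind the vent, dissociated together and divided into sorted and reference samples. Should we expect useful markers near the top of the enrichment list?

You are defining a population by one signal, which misleads when something else present gives that signal too. In short bowel syndrome, stool gene tests can overcall a bile acid pathway, probably by detecting similar genes in bacteria that lack it. With whole larvae, digestive cells may pass both gate and microscope, and abundant pancreatic transcripts can then outrank stress genes and push true markers far down.

For that to happen, digestive organs must enter the suspension. They all lie in front of your cut, so neither sample contains any. You can reasonably expect hair cell genes among the leaders, and have no need for a pancreatic enzyme pilot. Rank by enrichment as planned, and take the strongest candidates to routine in situ validation.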